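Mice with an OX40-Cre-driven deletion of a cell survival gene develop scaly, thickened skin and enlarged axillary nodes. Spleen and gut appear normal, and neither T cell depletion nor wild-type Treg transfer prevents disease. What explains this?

The likeliest explanation is Cre activity in the skin epithelium itself. OX40-Cre is not confined to T cells and recombines extensively in healthy epidermis and hair follicles. Losing a survival gene there would cause cell death, barrier damage and reactive thickening, with the axillary nodes enlarging because they drain inflamed skin. That fits the normal spleen and gut and the failure of both treatments.

Floxed alleles differ in sensitivity, so measure deletion in sorted CD45-negative keratinocytes. Examine healthy skin and early lesions with a Cre reporter and cleaved caspase-3 staining. OX40 staining can be negative in recombined skin, so it is no substitute. Reciprocal marrow chimeras should settle it, with disease following the mutant host rather than mutant marrow. Persistence on a Rag-deficient background would show that T cells are not required, though they may speed it up.

If keratinocytes are undeleted, check whether skin-resident T cells survived your depletion. To study the gene in T cells, use CD4-Cre or mutant marrow in wild-type hosts.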